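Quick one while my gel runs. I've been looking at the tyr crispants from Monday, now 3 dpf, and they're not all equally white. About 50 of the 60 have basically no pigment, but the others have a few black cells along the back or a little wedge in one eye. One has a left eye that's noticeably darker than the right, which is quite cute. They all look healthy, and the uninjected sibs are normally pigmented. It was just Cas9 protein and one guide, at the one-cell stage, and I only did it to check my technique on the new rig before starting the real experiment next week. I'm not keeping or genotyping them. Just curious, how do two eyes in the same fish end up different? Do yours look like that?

That's ordinary mosaicism, and 50 of 60 nearly white with healthy fish is a very good result. I don't have fish of my own, but those stray black cells and eye wedges are just what tyr crispants typically look like.

The eyes differ for a few connected reasons:

- Cas9 keeps cutting while the embryo divides, so different cells end up with different alleles. Any cell that keeps one working copy of tyr, either uncut or with a tolerated in-frame indel, can still make melanin.
- Each eye gets its own sample of those cells. Your fish's left eye simply drew more of the ones with a working copy.
- The black of the eye is mostly retinal pigment epithelium, where related cells tend to stay together as they divide, giving patches and wedges. Body melanophores migrate from the neural crest, so they turn up as scattered spots.

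The ten with some pigment may have had a slightly smaller or later dose, or just luckier repairs. Your technique and the rig are fine, so keep the same settings next week. If you inject a dish with the tyr guide that day too, you'll have a visible check on the Cas9 and delivery by 2 dpf, though the new guide's efficiency will still need its own check.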